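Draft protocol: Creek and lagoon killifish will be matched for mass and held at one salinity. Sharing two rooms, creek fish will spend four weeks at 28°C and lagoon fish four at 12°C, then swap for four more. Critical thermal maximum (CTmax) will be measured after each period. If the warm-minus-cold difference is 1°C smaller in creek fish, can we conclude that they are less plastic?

Comments: The groups enter matching tests from different conditions, and organisms do not reset on transfer. Acinetobacter from still starter cultures makes more biofilm than that from shaken ones, even at equal density.

Your first room is the starter culture. Killifish acclimated and tested warm retain roughly 1°C of extra CTmax after four cold weeks, so scheduling alone could produce your entire population difference.

Prior cold has no detectable counterpart at 28°C, so swapping rooms does not even things out. These changes should make the comparison interpretable:

1. Test both populations cold first, then after four weeks warm.
2. Keep constant-temperature controls for time and retesting.
3. If both orders are unavoidable, split each population between them, allow six to eight weeks for cold reacclimation, and estimate order effects at each temperature.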